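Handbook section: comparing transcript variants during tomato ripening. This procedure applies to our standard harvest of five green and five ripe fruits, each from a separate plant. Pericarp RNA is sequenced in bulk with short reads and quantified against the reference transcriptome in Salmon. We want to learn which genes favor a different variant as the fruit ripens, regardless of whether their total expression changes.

1. Request Gibbs or bootstrap resamples from Salmon. Reads that match several variants make raw estimates noisier than a negative binomial model expects, and resampling measures that excess.
2. Load them with catchSalmon and save two labeled matrices: raw `catch$counts` and divided `catch$counts / catch$annotation$Overdispersion`. No single input suits every program.
3. Use the divided matrix for edgeR, limma and gene-level DEXSeq, because their tests benefit. Reserve the raw matrix for satuRn, whose ordering of hits suffers after division. Omit DRIMSeq, since neither matrix curbs its false discoveries.
4. Create a DGEList from the divided values and gene identifiers, then run filterByExpr and normLibSizes, so both act on corrected counts.
5. Run glmQLFit, diffSplice on the ripening coefficient, and topSplice, using edgeR 4.6 or newer. Report this as the primary result, because five fruits per stage leave satuRn with much less power.
6. Compare plots of biological coefficient of variation before and after division. Findings differ between laboratories, so verify that the most ambiguous transcripts return to the smooth trend.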